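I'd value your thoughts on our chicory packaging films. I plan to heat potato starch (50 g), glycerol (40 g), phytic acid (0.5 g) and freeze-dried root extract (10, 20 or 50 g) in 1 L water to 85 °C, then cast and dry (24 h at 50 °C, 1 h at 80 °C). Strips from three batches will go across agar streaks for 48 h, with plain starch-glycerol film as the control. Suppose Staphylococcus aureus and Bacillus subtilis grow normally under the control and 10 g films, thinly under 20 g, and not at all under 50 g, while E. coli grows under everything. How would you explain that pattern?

My first question is whether the phytic acid could be responsible, since it chelates metals, can inhibit bacteria and is missing from the control. But every extract formulation contains the same 0.5 g, and its share of the solids actually falls from about 0.5% to 0.35% as extract increases. The 10 g film therefore carries as much or more phytic acid per gram and allows normal growth. To explain the pattern, higher extract loading would have to greatly increase its release or potency. A small contribution is possible, but I doubt it drives the trend.

Next I wonder about a physical effect, such as the strip restricting oxygen or drawing water from the agar. The control covers the streak too and is proportionally richer in glycerol, yet growth is normal. The extract adds sugars and inulin, but a thin strip equilibrates with a much larger volume of wet agar, and S. aureus tolerates low water activity better than E. coli. Osmotic stress would predict the wrong organism surviving.

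That leaves the extract, which rises from roughly 10% to 18% to 36% of the solids. Chicory root contains sesquiterpene lactones and phenolic acids, and it is reasonable for enough activity to survive this moderate heating.

I would explain the pattern as dose-dependent inhibition by chicory constituents diffusing from the film, with 10 g below the effective level, 20 g partly inhibitory and 50 g enough to prevent visible growth of both Gram-positive species. E. coli is most likely protected by its outer membrane and efflux pumps, which limit the accumulation of many plant compounds. I would describe this as contact growth inhibition of the two species tested, since clear agar alone doesn't show killing or identify the active compound.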